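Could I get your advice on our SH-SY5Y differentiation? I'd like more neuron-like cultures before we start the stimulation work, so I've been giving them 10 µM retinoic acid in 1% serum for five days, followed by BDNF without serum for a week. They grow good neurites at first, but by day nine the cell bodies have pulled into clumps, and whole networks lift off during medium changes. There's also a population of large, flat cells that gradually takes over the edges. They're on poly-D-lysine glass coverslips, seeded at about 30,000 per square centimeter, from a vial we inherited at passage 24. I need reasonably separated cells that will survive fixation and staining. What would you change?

I'd fix the coating first, since clumping and lifting usually mean poor adhesion.

- Acid-wash the coverslips, coat with poly-D-lysine, rinse well, then add 10 µg/mL laminin overnight. Don't let it dry. Dilute Matrigel is a good fallback.
- Do the retinoic acid step in a flask, then replate at 15,000 to 20,000 per square centimeter. Brief trypsinization leaves many of the flat, more adherent S-type cells behind.
- Use Neurobasal with B27 and 50 ng/mL BDNF, changing only half the medium, warm and down the wall.
- Fix after four or five days of BDNF if the neurites suffice, gently adding an equal volume of warm 8% paraformaldehyde to the medium for 15 minutes.

If flat cells still take over, get a fresh, low-passage vial before starting stimulation.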